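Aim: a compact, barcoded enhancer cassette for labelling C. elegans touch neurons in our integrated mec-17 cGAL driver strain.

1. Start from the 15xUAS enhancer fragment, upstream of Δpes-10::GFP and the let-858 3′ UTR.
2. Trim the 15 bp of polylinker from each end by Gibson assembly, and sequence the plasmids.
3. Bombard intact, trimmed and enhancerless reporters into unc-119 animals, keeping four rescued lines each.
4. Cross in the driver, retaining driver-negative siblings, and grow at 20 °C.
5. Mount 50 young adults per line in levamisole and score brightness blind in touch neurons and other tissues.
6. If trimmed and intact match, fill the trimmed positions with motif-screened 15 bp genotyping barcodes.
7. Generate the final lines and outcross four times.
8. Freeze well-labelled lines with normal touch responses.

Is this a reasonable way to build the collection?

Gal4 and its binding sites come from yeast, so it is worth checking that what they need is available in a worm. Conventional Gal4 performs poorly at worm culture temperatures, but cGAL uses a DNA-binding domain from a cooler-growing yeast, making 20 °C appropriate. The Δpes-10 promoter and let-858 3′ UTR are suitable partners. Repetitive transgenes can be silenced, but that is chiefly a problem in the germline and in large arrays, whereas you are scoring neurons in generally low-copy bombarded lines.

Trimming could change the spacing between enhancer and promoter, although it removes only polylinker and leaves all fifteen binding sites. Gal4 activation tolerates modest spacing changes, and your comparison tests this directly. Gibson assembly could lose repeats, which plasmid sequencing will reveal. Insertion site and copy number will vary, so four lines per construct may miss a subtle difference, but they should expose a loss large enough to matter for labelling.

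The step deserving most thought is adding the barcodes, because showing that a sequence is dispensable does not show that any replacement is harmless. A barcode could create a regulatory site. Here, however, the inserts are short, screened for motifs, outside the binding array, and restore the spacing of the intact construct. You also select the final barcoded lines on their own labelling, so an occasional bad sequence should cost you a line without compromising the collection.

Background expression from the minimal promoter or neighbouring unc-119 sequences could mimic neuronal labelling, but the enhancerless reporters, driver-negative siblings and scoring of other tissues would expose it. Levamisole should not affect accumulated GFP during mounting. Outcrossing and touch testing address bombardment damage and functional harm from expression.

I am fairly confident that the remaining risks are small for a collection intended to label cells, where identical brightness between lines is unnecessary. This is a reasonable way to build it, and I would go ahead as planned.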